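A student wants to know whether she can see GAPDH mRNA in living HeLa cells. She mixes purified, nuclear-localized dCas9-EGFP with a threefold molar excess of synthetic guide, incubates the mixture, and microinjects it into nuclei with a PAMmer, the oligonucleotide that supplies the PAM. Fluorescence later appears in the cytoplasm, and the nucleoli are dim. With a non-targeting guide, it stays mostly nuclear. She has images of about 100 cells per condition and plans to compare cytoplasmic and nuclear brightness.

She should keep her single-guide preparation and analyze the images as planned.

**1. Does she need to change how the guide is supplied?**

No. Supply becomes a concern when cells make dCas9 from a strong promoter such as CMV and guide from just one U6 cassette. Much of the protein then appears to remain unloaded, nucleoli glow, and even an abundant transcript can go unlabeled. That calls for three to six complete cassettes on one plasmid and, ideally, inducible dCas9. Her protein was loaded with excess guide before it entered the cells, and the cells make no more of it. The dim nucleoli are consistent with good loading. Extra cassettes would have no imbalance to correct.

**2. How should she measure the relocation?**

She should select healthy injected cells by the same criteria in both groups, using images taken at the same time after injection with identical, unsaturated settings. Next, she should outline each nucleus and its surrounding cytoplasm and measure background in a cell-free area. For each cell, she calculates:

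(mean cytoplasmic intensity − background)/(mean nuclear intensity − background)

She then compares the targeting and non-targeting groups and repeats the experiment on independent days. Free protein is held in the nucleus by its localization signal, whereas bound protein follows the mRNA outward, so targeting should raise the ratio.

**3. What must she check before calling the signal GAPDH mRNA?**

Relocation alone does not identify the bound RNA. She should first check colocalization with single-molecule FISH for GAPDH. She should then test a guide with a PAM-proximal mismatch, which ought to weaken the signal. A distal mismatch is a poor control because it may be tolerated. Finally, she should confirm that GAPDH RNA and protein levels are unchanged, for example by FISH and immunostaining of injected and uninjected cells. If these checks hold, her straightforward reading stands.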